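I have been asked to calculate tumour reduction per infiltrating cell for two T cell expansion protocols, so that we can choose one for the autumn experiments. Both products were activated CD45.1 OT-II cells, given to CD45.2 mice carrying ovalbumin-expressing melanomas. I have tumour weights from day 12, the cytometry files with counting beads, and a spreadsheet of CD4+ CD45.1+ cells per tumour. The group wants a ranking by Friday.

The ranking depends on the denominator, and this spreadsheet counts only donors that still display CD4. Activated tumour-specific cells can yield a large CD4-negative population within a week. Those cells tend to carry more granzyme and kill better, although fewer co-produce IFN-γ and TNF-α. I could be crediting their work to the cells that happened to be counted.

So I will return to the files and gate live singlets, then all CD45.1+ events, taking the boundary from tumour-bearing mice that received no cells. That gives my denominator. Only afterwards will I split by CD4, using unstimulated samples, and check that the negatives are TCRβ+ and lack other lineage markers.

With a negative fraction f, the true count is the spreadsheet count divided by (1 − f). If f were one half, apparent potency per cell would be doubled. Stimulation strength may affect f, so the two protocols could swap places. I need each mouse's own value.

This behaviour is known from one transgenic specificity, and our files will show whether it applies here. Even a corrected ranking cannot tell me which subset controls the tumour.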